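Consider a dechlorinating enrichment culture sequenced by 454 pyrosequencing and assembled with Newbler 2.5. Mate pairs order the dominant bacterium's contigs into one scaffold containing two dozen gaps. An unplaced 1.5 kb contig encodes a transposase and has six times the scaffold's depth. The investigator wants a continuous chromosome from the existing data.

A contig representing six loci may end in sequence belonging to only one. At the other five, a true overlap stops short of its tip, so end-to-end matching fails. Concatenation also fails, because it duplicates overlapping bases. Instead, align the gap flanks locally and accept correctly oriented matches extending into the gap at above roughly 95% identity. Inspect the mismatching repeat tip, remove it, and retain the unique flank in its place. Then merge, counting the overlap once, and confirm that mate-pair spacing fits the result.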